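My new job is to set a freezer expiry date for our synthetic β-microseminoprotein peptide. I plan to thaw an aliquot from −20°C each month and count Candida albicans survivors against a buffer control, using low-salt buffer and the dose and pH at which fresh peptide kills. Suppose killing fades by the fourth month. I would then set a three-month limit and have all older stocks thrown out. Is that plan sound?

My plan treats a loss of killing as proof that the stock is finished, and that could waste usable peptide. Purified β-microseminoprotein can look inactive and yet kill with EDTA, at least against one C. albicans strain in low-salt buffer. Its synthetic peptides can also lose activity at −20°C and regain it with EDTA. The evidence for that is thin, so I need to check it with our own stocks.

At every time point, including the start, I will do the following.

1. I will prepare buffer, EDTA alone, peptide alone, and peptide with equimolar EDTA, keeping the previously effective dose and pH.
2. I will put 4,000–10,000 cells in each tube, in 10 mM Tris with 5 mM glucose, and plate after 4 hours at 37°C.
3. I will compare peptide with buffer to measure unaided killing, and the combination with EDTA alone to measure killing with the chelator. I won't assume complete recovery.
4. If EDTA alone kills, I will repeat with less. If nothing kills, I will verify the assay with known active material, then check the peptide's integrity or replace it.

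A recovery would not tell me what happened in the freezer. Adding no calcium doesn't make a stock metal-free, so trace calcium or another metal might be responsible. The peptide might instead have partly deteriorated, with EDTA sensitizing the yeast to what remains. My EDTA-only control cannot exclude that, so I must not describe rescued peptide as chemically unchanged.

I will set two limits. For work without a chelator, the stock expires when peptide alone drops below the potency we need. For work that tolerates one, I will keep it as long as the combination meets that potency, and mark the tubes as needing EDTA.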